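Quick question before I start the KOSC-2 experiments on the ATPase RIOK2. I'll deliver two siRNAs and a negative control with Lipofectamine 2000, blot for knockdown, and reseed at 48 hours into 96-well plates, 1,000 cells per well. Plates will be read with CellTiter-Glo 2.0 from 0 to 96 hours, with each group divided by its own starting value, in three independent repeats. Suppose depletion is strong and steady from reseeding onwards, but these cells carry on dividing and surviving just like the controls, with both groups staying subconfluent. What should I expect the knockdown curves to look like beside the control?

CellTiter-Glo reports the total ATP released from a well, which is the number of living cells multiplied by the ATP in each. Since division and survival are stipulated to match, the curves can separate only if ATP per cell changes differently between groups or the assay responds unevenly.

Removing an ATPase might seem likely to raise ATP. However, RIOK2 acts in small ribosomal subunit maturation, and its own consumption is tiny beside that of translation and ion pumping. Cells also adjust ATP production to demand. An indirect effect through ribosome supply or cell size is more conceivable, but a large one is unlikely in cells that keep dividing normally. Moreover, each group is divided by its own starting value. If depleted cells contained 20% less ATP throughout, that factor would cancel exactly. A false growth defect would require the difference to develop after reseeding, and steady depletion with unchanged growth gives little reason to expect that.

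Uneven handling or saturation could also distort the comparison. The negative control shares the transfection and reseeding stress, however, and normalisation removes modest differences in the number seeded. Starting from 1,000 cells, even daily doubling gives only roughly 16,000 by 96 hours, which is within the normal linear range of the assay. Because the cultures remain subconfluent, crowding should not flatten the curves either.

Both knockdown curves should therefore start at one and rise together with the control, overlapping it within experimental scatter through 96 hours. There may be a short shared lag after reseeding, followed by roughly exponential growth. Raw luminescence might differ slightly between groups, but the fold increases should match, correctly showing that this degree of RIOK2 depletion has no detectable effect on growth over that period.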